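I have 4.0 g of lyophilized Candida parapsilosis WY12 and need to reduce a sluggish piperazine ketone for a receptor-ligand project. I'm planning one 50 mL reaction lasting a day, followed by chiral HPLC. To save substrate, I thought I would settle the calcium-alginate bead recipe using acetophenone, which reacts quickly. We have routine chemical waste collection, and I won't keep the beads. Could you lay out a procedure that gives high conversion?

What stands out is that you have a slow piperazine ketone and need the beads only once. That calls for gelling with zinc chloride. On the narrow range of such ketones where this is established, fresh WY12 zinc beads deliver around 10–30 percentage points more conversion in a day than calcium beads. Concern about zinc toxicity puts people off, but the benefit survives the full cure below.

Skip the acetophenone screen. A fast substrate brings both kinds of bead to almost the same plateau and would hide the difference you care about.

1. Dissolve 0.8 g sodium alginate in 40 mL water by stirring for an hour at 50 °C, then let it cool.
2. Suspend your 4.0 g of cells in 20 mL water, combine with the alginate, and stir for a second hour.
3. Add the mixture dropwise to chilled 2% w/v zinc chloride, aiming for beads 1.5–2.0 mm across.
4. Leave them in the bath for 12 hours.
5. Rinse with three 100 mL portions of 50 mM Tris, pH 7.5. Send the bath and rinses for disposal as zinc waste.
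6. Put 15 g of wet beads into 50 mL of 25 mM Tris, pH 7.0, containing 10 mM ketone and 4% v/v isopropanol.
7. Shake for 24 hours at 30 °C, then determine conversion and enantiomeric excess.

An extremely slow ketone can still leave plenty of starting material, so plan to recover it during workup. If you later change the loading or cofactor regeneration system, compare zinc and calcium beads from a shared slurry on the real substrate.

Zinc beads also lose activity faster on recycling, which makes calcium the better option for a long series with a ketone it handles well. For this one reaction, make zinc beads and use them straight after rinsing.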